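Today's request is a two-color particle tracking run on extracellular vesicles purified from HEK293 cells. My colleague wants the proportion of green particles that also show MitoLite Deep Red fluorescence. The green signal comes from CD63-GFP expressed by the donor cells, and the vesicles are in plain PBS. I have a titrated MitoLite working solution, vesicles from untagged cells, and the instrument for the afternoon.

A rushed count could miss most double positives if the green label were concanavalin A added alongside MitoLite, since that pairing can almost eliminate MitoLite detection. I would then put MitoLite in first. But my green label is already built into the vesicles, so there is no lectin and only one dye to add. I will stain as usual, set thresholds using untagged, unstained and dye-only controls, and divide the double-positive count by the GFP-positive count. There are no additions to stagger.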